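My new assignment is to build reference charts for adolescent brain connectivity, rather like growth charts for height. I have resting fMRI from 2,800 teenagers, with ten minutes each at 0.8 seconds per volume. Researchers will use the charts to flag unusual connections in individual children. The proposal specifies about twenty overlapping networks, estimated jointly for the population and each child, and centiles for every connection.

My centiles will be useless if their spread mostly reflects modelling error. Twenty modes would bundle independently fluctuating areas together, which probably produces false connections that differ in every child. So I'll compare a 25-mode stochastic PROFUMO baseline against 100 and 150 modes. The large systems should remain, joined by overlapping subcomponents, with sparser and more uniform connectivity.

Asking for 150 doesn't mean getting 150. Classic PROFUMO can prune down to roughly 40, and newer software alone may not save the rest. I'll include everyone, avoid per-child SVD reduction, and smooth evenly to about 5 mm FWHM. Then I'll tally the credible group and individual maps before computing any edges.

For those edges, I'll use Fisher-transformed partial correlations with a Tikhonov parameter of 0.01. Cross-validated prediction of a trait unused in the charts can decide between fits.

I can't assume this all carries over to teenagers, and shrinkage could make an unusual child look ordinary. I'll repeat the between-child comparison with time courses extracted without the prior, and test whether half a scan identifies its owner.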